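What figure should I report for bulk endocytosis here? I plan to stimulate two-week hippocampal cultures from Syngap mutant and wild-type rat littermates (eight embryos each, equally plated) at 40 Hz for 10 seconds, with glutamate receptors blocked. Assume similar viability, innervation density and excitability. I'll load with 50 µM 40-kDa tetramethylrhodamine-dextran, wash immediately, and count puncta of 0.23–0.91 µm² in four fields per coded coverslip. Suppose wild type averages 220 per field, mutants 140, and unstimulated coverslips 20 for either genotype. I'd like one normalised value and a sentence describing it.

Your unstimulated counts need to come off first, because those 20 puncta are not evoked uptake. That leaves 200 per field in wild type and 120 in mutants. Dividing the raw counts would give 64% and slightly understate the difference.

Fewer terminals could also lower the count, but mutants would need about 40% fewer to explain this result. With equal plating and similar viability, innervation and excitability, that is not a credible explanation here.

I also considered whether loading or counting hits a limit. At 50 µM, a 150 nm endosome would hold roughly 50 dextran molecules, against fewer than one on average in a synaptic vesicle, so the signal favours bulk uptake and the bath will not be depleted. Your 400 stimuli are ample to trigger bulk endocytosis, much of which occurs during the train, so immediate washing is appropriate. Even 220 puncta cover only about 50–200 µm² of a field likely to span tens of thousands, making overlap minor. Each punctum is roughly the size of a terminal, so the count reflects terminals with detectable uptake, rather than the amount each takes up.

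Report 60% of wild type, calculated as (140 − 20)/(220 − 20). You could write: "Activity-dependent bulk endocytosis, measured as background-subtracted dextran puncta per field after stimulation at 40 Hz for 10 seconds, was reduced in Syngap mutant cultures to 60% of wild type (eight embryos per genotype), indicating about 40% fewer terminals with detectable uptake."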